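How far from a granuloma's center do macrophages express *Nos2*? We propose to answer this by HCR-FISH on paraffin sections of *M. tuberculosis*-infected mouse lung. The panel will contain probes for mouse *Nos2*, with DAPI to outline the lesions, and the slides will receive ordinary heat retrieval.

Signal arises where a probe pairs with its target, so the target's location determines the preparation. For RNA inside bacilli, heat alone misses cells that envelope digestion reveals, although labs differ and the benefit needs a local check.

Here every target lies in a mouse cell, and *Nos2* labels well after retrieval alone. It follows that unlabeled bacteria cannot alter the measurement. Heat the rehydrated sections in Tris-EDTA at 95°C for 15 minutes, cool gradually, hybridize as usual and plot signal against distance.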